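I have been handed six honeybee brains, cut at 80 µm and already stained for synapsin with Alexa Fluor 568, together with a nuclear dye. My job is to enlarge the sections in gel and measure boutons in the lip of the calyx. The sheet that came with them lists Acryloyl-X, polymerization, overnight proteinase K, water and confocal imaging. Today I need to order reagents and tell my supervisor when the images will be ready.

I will put the digested gels through both antibody incubations again before expanding them, and quote at least four more days than the sheet implies. That means ordering more primary and secondary now.

My instinct says the protease will leave no targets, but that is an unsafe assumption. Some epitopes may survive and become exposed, and bits of the first antibody may stay anchored. I will probably need that signal, since roughly 3.3-fold expansion thins the already depleted dye about 36-fold.

After washing out the enzyme in PBS, I will use anti-synapsin at 1:50 with 0.2% Triton X-100 and 2% goat serum, wash, then use secondary at 1:250 with 1% goat serum. Each gets two days at 4 °C in PBS. Another wash and six 15-minute water changes come last.

I have no reliable figure for the gain, so I will keep a once-stained gel for comparison and request an unstained section for a no-primary control. One section per bee stays unexpanded, so I can calibrate lengths from ten matching nuclei in each state.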